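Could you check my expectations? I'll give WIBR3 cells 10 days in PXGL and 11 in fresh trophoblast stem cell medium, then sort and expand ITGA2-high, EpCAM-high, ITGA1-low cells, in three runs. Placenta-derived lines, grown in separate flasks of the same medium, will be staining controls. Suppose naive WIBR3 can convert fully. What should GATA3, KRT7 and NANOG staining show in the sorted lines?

Let's follow the cells through, taking conversion as given. The sort selects trophoblast stem-like cells, and we then expand them in medium that maintains that state.

Could NANOG linger? Its protein turns over in hours, while we allow 11 days plus expansion. Even without degradation, roughly five to ten divisions would dilute it thirty- to a thousandfold. Any unconverted cells passing the gate would also be poorly supported by this medium. Meanwhile, GATA3 and KRT7 need only days to accumulate, so we have ample time.

Could placenta-derived cells take over and imitate success? They would pass the same gate and stain the same way. With roughly daily doubling, ten stray cells could become twenty thousand in 11 days. That would matter if WIBR3 yielded almost nothing, but converting even a tenth of a hundred thousand starting cells gives us ten thousand founders growing at a similar rate. The contaminants would stay near a thousandth of the population. With separate flasks and fresh medium, we also have no obvious transfer route, and it would have to recur in three runs. An STR profile can confirm identity when we bank the lines.

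We should therefore see nuclear GATA3 and filamentous cytoplasmic KRT7 in the great majority of sorted cells, with NANOG at background, closely resembling the placenta-derived controls. A well of undifferentiated WIBR3 will show that the NANOG antibody works.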